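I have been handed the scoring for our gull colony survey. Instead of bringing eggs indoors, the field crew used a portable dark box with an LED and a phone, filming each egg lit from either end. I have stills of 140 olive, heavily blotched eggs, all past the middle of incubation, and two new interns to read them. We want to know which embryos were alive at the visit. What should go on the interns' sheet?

Have them score the air-cell border in the blunt-end still: sharp suggests alive, blurred suggests dead or infertile, and a poor frame is unreadable. Living eggs keep that edge crisp, whereas decomposing contents blur it. My instinct was to ask for veins or a blood ring, but these shells could hide both, so requiring veins would risk recording living embryos as dead. I will write "Missing vessels do not mean death" on the sheet. The evidence is thin and may not extend to gulls, so I will first test both interns blind on eggs of known status.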